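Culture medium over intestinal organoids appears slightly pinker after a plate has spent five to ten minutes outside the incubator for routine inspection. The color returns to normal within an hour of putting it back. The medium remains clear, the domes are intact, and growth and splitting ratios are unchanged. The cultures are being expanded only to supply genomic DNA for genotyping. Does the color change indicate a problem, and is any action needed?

No, this is normal, and no action is needed. The medium is buffered with bicarbonate, which depends on the incubator's 5% CO2 to hold its pH. In room air, CO2 escapes, the pH rises slightly and the phenol red turns pinker. Back in the incubator, the medium takes up CO2 again and the color returns. The small volumes in multiwell plates make this visible within minutes.

Clear medium, intact domes and unchanged growth show that the organoids are tolerating it well. A brief pH shift will not alter their genotype or the quality of the DNA, so inspections of five to ten minutes can continue as usual.

When the cultures are ready to harvest:

- One well-grown dome usually provides plenty of DNA for PCR genotyping, so further expansion may be unnecessary.
- Washing the organoids once or twice in ice-cold PBS removes most of the matrix and gives a cleaner extraction.
- The drained pellet can be stored at -20 °C until it is convenient to process the samples together.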